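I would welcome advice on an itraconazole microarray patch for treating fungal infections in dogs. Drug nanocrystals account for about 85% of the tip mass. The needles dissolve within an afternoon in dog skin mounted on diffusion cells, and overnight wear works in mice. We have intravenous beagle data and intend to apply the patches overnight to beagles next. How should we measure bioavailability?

First find out whether overnight is long enough on a living dog. Tips so rich in insoluble drug can stay attached for days in minipigs, probably for lack of water, and early removal then discards nearly the whole dose. Whether dogs behave similarly is uncertain, but neither wet diffusion cells nor mice can tell you.

Add 24-, 48- and 72-hour groups, using your final dressing. Put each used patch under the microscope, and assay it along with the dressing and skin wipes. If tips survive, check insertion depth by imaging and try longer wear. Take plasma immediately before removal, frequently afterward, daily for a week and then weekly, with an assay able to detect under 1% delivery.

Settle on the briefest comfortable wear that clears the tips, brings residual drug to a plateau and sustains plasma levels afterward. Bioavailability is then the area under the plasma curve per milligram loaded, divided by the corresponding intravenous value. Biopsy the site for unabsorbed drug, and regard loss from the patch only as a maximum.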